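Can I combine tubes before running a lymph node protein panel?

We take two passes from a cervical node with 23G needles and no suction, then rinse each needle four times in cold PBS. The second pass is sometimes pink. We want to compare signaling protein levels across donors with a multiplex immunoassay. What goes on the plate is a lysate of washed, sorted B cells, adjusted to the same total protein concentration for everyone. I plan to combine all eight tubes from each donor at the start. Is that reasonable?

A needle pass collects cells along with a few microliters of tissue fluid, and rinsing carries both into a much larger volume of buffer. Centrifugation concentrates the cells again, while the dissolved proteins stay diluted.

That matters when the supernatant is what you assay. Later rinses then weaken the signal if pooled, and limited evidence suggests that the first pass gives poorer, less consistent recovery. For that purpose, you would keep the second pass's first flush separate and compare it with equally diluted blood.

Your assay, however, uses washed, sorted B cells. The rinse liquid is discarded, and you set the protein concentration after lysis, so the amount of tissue fluid in either needle does not determine your signal.

Go ahead and combine all eight tubes per donor, which gives you the most cells to sort. Keep them cold, check viability and purity, lyse them consistently, and load equal protein as planned. A pink tint alone is no reason to throw away useful cells.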